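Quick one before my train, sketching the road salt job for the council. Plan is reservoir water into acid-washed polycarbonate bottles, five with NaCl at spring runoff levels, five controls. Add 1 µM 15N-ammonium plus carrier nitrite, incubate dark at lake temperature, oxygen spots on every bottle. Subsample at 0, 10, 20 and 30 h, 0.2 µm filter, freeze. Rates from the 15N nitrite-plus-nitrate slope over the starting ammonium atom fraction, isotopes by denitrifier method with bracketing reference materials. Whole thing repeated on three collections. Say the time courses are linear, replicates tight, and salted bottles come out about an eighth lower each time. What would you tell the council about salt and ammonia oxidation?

Your bottles measure how fast label reaches nitrite and nitrate, which depends on both the oxidation rate and how enriched the ammonium remains. The product side looks secure. Carrier nitrite protects the label, measuring both products captures onward oxidation, and the denitrifier method copes with seawater, so runoff salinity should not trouble it. Darkness removes light inhibition, and the spots would reveal oxygen depletion.

The ammonium side is less certain, because you divide by the starting atom fraction. Organisms keep regenerating unlabelled ammonium, and salt could increase that supply by stressing or lysing freshwater plankton, or by displacing ammonium from particles. With only 1 µM of tracer and a low ambient pool, an extra few tenths of a micromole per litre would, as a rough estimate, lower the apparent rate by an eighth with no change in actual oxidation.

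Straight time courses offer less protection than they seem to. A quick release after salting would give a straight but shallower line. Even gradual dilution, reaching roughly a quarter by 30 hours, would cut the slope by about an eighth while leaving your four points within roughly two percent of the final signal from a straight line. Tight replicates and three collections would reproduce this bias just as faithfully as real inhibition.

Before reporting inhibition, I would measure the ammonium 15N atom fraction through time in the frozen filtrates from both treatments and recalculate the rates with those values. If the gap persists, tell the council that runoff-level salt slowed ammonia oxidation by about an eighth in short bottle incubations. Until then, say only that a small slowdown is possible but unconfirmed. I am confident that dilution could produce a gap this size, but cannot tell from these data whether it did.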